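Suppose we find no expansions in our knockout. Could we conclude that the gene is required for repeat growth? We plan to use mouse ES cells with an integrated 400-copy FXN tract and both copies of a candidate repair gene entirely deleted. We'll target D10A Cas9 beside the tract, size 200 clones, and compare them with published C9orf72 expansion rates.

Residual gene activity is the usual worry, but complete deletion rules that out.

The weakness is that your benchmark comes from a different motif. Repeats can differ, for unexplained reasons, in which damage makes them grow, and a missing response says little unless it would otherwise have occurred. Nicking may not expand FXN even with your gene intact, so you could credit the gene with a role it doesn't have.

First establish expansion in the parental line, using wild-type Cas9 ribonucleoprotein to break both strands about 15 bp from the tract. Most clones should keep their length, with perhaps 3% gaining 100–240 repeats. Evidence is limited and findings differ between labs, so measure that baseline yourself in 200–300 colonies, with untreated subclones for comparison. If long reads confirm the gains, use your rate to size the experiment, and cut parental and knockout cells side by side.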